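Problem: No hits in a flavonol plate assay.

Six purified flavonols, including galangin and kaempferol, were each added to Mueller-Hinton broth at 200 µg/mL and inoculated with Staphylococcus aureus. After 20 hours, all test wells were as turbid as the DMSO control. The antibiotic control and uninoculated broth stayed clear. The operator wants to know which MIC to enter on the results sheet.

Possible cause: The dose may have overshot. Some flavonols inhibit S. aureus within a narrow window, and growth returns at only two to four times the MIC. A compound that fails at 200 µg/mL could still work at 32.

Remedy: For now, enter "no inhibition at 200 µg/mL after 20 hours; MIC not determined."

1. Retest each compound in twofold steps from 8 to 512 µg/mL at constant DMSO. Keep the upper doses, which some flavonols need.
2. Read every well, subtracting a matching cell-free compound blank.
3. Follow up inhibition of about 50% or more at any dose, whatever happens above it.
4. Report the lowest concentration that reproducibly prevents growth, plus any higher ones that allow it. Dilute further if the bottom well is inhibited.
5. Confirm any reversal with a fresh series, reading OD600 hourly for 24 hours.

Enter "MIC > 512 µg/mL" only if the entire series grows. Evidence for these windows is limited and laboratories disagree, so check each compound in your own strain.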